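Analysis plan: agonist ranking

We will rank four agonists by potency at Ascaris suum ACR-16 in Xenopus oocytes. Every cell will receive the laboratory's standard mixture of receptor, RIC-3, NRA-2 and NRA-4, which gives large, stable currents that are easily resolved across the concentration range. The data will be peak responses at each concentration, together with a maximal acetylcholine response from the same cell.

We will use the standard mixture throughout. Helpers need individual testing when little or no current from a pool might lead to their rejection, as with Brugia malayi ACR-16, whose weak rescue by NRA-2 is reduced or lost in pools. Our mixture already supplies ample current, and no helper is being judged. Finding that one alone gave more would not change the work.

We will therefore normalize responses to each cell's acetylcholine maximum, fit Hill curves, and rank the agonists by half-maximal concentration, with no additional injection groups.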